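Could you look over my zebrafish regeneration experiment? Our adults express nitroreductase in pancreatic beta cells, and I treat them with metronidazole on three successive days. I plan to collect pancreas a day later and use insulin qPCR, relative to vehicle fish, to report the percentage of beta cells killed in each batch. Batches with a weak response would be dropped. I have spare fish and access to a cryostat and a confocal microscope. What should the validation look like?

Check the qPCR against cell counts before dropping any batch. Insulin mRNA depends on both beta cell number and output per cell, and survivors have days to adjust.

The mouse stomach shows how large such an error can be. After three daily toxin doses in Lgr5-DTR animals, corpus Lgr5 mRNA can look normal with almost no chief cells remaining, apparently through induction in survivors. Intrinsic factor staining reveals the loss. Findings differ among labs and may not transfer to fish, so run this pilot:

1. Collect treated and vehicle fish during dosing, 24 hours afterward, and several days later.
2. Count beta cells in matched regions using a marker independent of current insulin transcription, such as a permanent lineage label.
3. Calculate loss as 1 − (treated count ÷ mean vehicle count), and confirm missing cells histologically.
4. Measure insulin mRNA in tankmates at each time.

Adopt qPCR only if it follows the counts. Otherwise, judge batches by early counts. Insulin in situ hybridization is no independent check, since it reads the same regulated transcript.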